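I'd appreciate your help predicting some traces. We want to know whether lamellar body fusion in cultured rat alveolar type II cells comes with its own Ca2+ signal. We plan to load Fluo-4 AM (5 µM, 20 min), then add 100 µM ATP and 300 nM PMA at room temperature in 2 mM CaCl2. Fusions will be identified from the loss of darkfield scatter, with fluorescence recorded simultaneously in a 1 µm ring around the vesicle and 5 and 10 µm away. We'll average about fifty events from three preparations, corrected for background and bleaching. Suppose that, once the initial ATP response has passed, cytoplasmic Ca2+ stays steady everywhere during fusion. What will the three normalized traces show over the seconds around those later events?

I'll start from what Fluo-4 reports: the amount of dye in the sampled volume, its Ca2+ occupancy and how efficiently its light is collected. With Ca2+ steady, a change has to come from one of the other two, or from dye outside the cytoplasm.

Could fusion move cytoplasm into the ring? A lamellar body excludes dye, so rapid collapse would let fluorescent cytoplasm replace a dark volume. But these vesicles open narrow pores and release their surfactant slowly, usually keeping their shape well beyond the seconds of interest. A convincing rise of, say, 10% would need a comparable gain in cytoplasmic volume within the ring. Slight swelling or movement should give much less, of either sign, and free dye evens out over a micrometer in a small fraction of a second. The loss of scatter could similarly alter light collection, but mainly over the vesicle itself.

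I also wonder about dye trapped inside the vesicle, since AM esters can enter organelles. Opening the pore would neutralize the acidic lumen and expose that dye to 2 mM Ca2+, possibly giving a flash locked to fusion, which averaging would preserve. However, a 20-minute load should put most of the dye in the cytoplasm, escaping dye would be rapidly diluted in the bath, and the ring excludes the lumen. A sizable ring signal would need a bright vesicle spilling light outward, which would be obvious in the same images. I expect little from this.

So I predict three essentially flat, overlapping traces at about 1.0 (or zero as ΔF/F0), while the darkfield signal drops sharply. The ring may be noisier or show a slight optical wobble, but there should be no clear fusion-locked transient there and no delayed rise at 5 or 10 µm.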